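Seeing nanoparticles capture little protein, a hasty reader might decide that they carry no ligand. Yet ligands can be present and bind poorly when their tethers are no longer than the dense polymer coating, which probably buries them. Weak binding can reflect poor access as well as low abundance.

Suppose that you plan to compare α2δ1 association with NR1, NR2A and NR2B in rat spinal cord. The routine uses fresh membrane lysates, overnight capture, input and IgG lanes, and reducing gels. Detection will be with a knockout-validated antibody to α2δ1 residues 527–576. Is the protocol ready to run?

Here too, presence is judged by access to one small site. The epitope corresponds to the ligand, and the protein's sugars possibly to the coating. A partner that favours an obscured form would be wrongly scored negative.

In mouse periaqueductal gray, this antibody can detect input and NR2A-bound α2δ1 while missing the pools with NR1 and NR2B. In rat cord that is a suspicion to test. Because sugar masking is unproven, removing sugars cannot substitute for other antibodies. Amend the protocol first:

1. Divide each reduced eluate among three gradient gels, with controls, and transfer to 0.2 µm PVDF.
2. Probe separately for the α2 N terminus, δ1 and the internal site.
3. Compare unsaturated internal-to-N-terminal ratios. Differences between partners suggest unequal recognition.
4. Score association when N-terminal and δ1 signals reproducibly exceed IgG. Report none detectable only when all probes fail despite good bait capture.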